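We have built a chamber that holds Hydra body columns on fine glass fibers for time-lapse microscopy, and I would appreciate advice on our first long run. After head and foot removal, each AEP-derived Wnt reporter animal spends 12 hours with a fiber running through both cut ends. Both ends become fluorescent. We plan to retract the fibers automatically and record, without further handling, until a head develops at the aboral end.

Establish that your chamber produces heads using Basel or 105 in brightfield first. AEP can activate Wnt genes without forming ectopic heads, so fluorescence promises nothing. Interrupt the run at fiber withdrawal to remove each oral half, since its regenerating end inhibits aboral heads even in responsive strains. Score ectopic tentacles four days after wounding.

The strain evidence is narrow and concerns transverse fishing-line wounds. Test parental AEP in neighboring chambers, with headless, footless Basel pierced crosswise on line as a benchmark, before committing to the reporter.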